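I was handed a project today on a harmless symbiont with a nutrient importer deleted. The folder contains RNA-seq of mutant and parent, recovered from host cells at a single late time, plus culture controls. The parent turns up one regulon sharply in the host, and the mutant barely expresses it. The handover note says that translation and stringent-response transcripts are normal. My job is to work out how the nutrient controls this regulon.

I should begin by inducing an unrelated reporter in both strains inside the host, once soon after entry and, in separate samples, at the sequencing time. A mutant that can no longer switch anything on would give me this same dataset. I am tempted to trust those normal transcripts, but they only tell me relative amounts, and I need evidence of new synthesis.

I'll use anhydrotetracycline-controlled fluorescence, checked in culture first. A constitutive signal could just be leftover protein. I need the early pulse because, without it, late darkness might mean that the inducer never reaches the mutant.

Vehicle controls will set my threshold, and a second label will give total bacteria. For each replicate I'll divide responders by that total and compare with the parent at the same hour. I'll also plate for survivors.

If live mutants lose their response, I am dealing with quiescence. If they keep it, I can pursue regulation or local environment. If the parent fails, I must fix the assay. The precedent is only one species in macrophages, so I'll let the test decide.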